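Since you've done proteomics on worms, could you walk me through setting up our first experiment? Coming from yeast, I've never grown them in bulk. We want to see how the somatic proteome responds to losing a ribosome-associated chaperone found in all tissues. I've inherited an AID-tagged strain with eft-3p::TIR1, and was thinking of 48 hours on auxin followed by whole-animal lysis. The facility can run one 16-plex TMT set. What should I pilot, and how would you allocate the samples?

I haven't run worm samples myself, but the main thing I'd change is harvesting whole fertile adults. Their germline and embryos contribute much of the protein, diluting your somatic response. Any change in fertility would also masquerade as regulation.

The simplest fix is to treat larvae and harvest by mid-L4, when the germline is smaller and there are no embryos. If you need adults, cross in glp-1(e2141) and raise them at 25°C, accepting that germline loss alters proteostasis. FUdR blocks progeny but leaves the germline.

I'd pilot these steps:

1. Check depletion on 1 mM auxin at 1, 2, 4 and 24 hours by imaging or western blot. Residual signal in lysates may be germline, but long treatments with eft-3p can deplete it there too, adding a germline response to your data. This varies between labs, so image the gonad at your chosen harvest time. Compare with a strain lacking TIR1 to detect basal degradation.
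2. Follow growth and vulval stage. Forty-eight hours will probably capture mostly secondary effects, so choose a time before the animals diverge, perhaps 12 to 24 hours.
3. Practise bulk growth. Bleach gravid adults, hatch overnight in M9, and plate about 2,000 L1s per 10 cm plate with concentrated OP50, never letting them starve. Start with 10,000 worms per sample.
4. Test extraction. Wash three times in M9 to remove bacteria, snap freeze, then heat and sonicate in 2 to 5% SDS with 50 mM TEAB, since the cuticle resists gentle lysis. Aim for 100 µg of protein, and confirm the buffer with the facility.

For the 16-plex, run four independently grown replicates of four groups: degron plus TIR1, and TIR1 alone, each with auxin or vehicle. The genotype by treatment interaction separates chaperone loss from auxin effects. If timing matters more, run both strains on auxin at two times, such as 6 and 24 hours, harvested at the same stage.

Randomize channels, request fractionation and MS3 if available, and include E. coli in the search database. Freeze spare pellets for RNA and aggregate analysis.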